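A shallow dip in DNA packaging appears at the ends of yeast's unstable transcripts when a whole catalogue is averaged. Entries confirmed as unstable lack any clear dip. It comes largely from a doubtful minority, which may be stable transcripts listed by mistake.

Bacterial screens suffer a related loss. When a very sensitive gene is turned down by degrees, two strains may differ only at the mildest setting, since both barely grow at the others. A score spanning all settings shrinks that difference to almost nothing. In each case, something belonging to a subset is spread thinly over the whole.

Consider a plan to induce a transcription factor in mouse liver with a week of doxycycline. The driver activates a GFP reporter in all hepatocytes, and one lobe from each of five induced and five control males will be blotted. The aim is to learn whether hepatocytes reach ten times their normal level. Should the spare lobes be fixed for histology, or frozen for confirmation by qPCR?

The question concerns cells, but homogenising blends them, and unchanged cells dilute changed ones. Hepatocytes correspond to the catalogue entries or knockdown settings, and the blot to the overall score. Should only some accumulate the factor, the liver could seem to miss a target that those cells far exceed. Agreement from qPCR would settle nothing, because it blends them too.

Fix the lobes. A driver with a uniform reporter can yield another protein in only a minority of cells, as is known in fly fat body, and staining will show whether this liver does likewise. Label the factor itself, identify hepatocytes independently of that label, and set a threshold from control sections. If two populations appear, measure the responding fraction, f, in each mouse and convert the blot ratio, B, using R = 1 + (B − 1)/f. This assumes similar sizes and baselines, with nonresponders unchanged. For B = 7 and f = 0.3, report about 21-fold in three cells out of ten, and no detectable induction in the remainder.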